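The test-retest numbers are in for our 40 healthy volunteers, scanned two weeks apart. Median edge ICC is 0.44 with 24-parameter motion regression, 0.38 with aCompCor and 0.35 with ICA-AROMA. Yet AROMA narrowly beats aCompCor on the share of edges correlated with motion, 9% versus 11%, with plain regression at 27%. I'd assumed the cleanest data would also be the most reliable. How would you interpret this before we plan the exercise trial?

Nothing looks wrong here. Head motion, breathing and vascular patterns are fairly stable within a person, so removing them can lower ICC while improving validity. Your values are ordinary for single edges.

The 0.44 is probably partly reliable artifact, given that 27% of edges track motion. AROMA and aCompCor may also remove some neural signal, but with 40 people I'd treat those two as tied.

For the trial, I would do the following:

1. Prespecify aCompCor with motion regressors as primary, and AROMA as a sensitivity analysis. Exercise can change heart rate and breathing, which aCompCor targets more directly.

2. Check that choice by bootstrapping participants for the pipeline differences and splitting ICC into its variance components. Within-person variance matters most for detecting change, provided known networks remain distinct. AROMA's random start adds variation that the bootstrap misses, so if 9% versus 11% would sway you, first rerun it with about ten seeds and see whether its range covers 11%.

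3. Choose a few network-level outcomes and power on the standard deviation of their retest differences, allowing extra variability over a longer trial. Adjust for baseline in the analysis.

4. Collect 20 to 30 minutes of rest per visit if possible, since more data will probably help more than switching pipelines.

5. Record pulse and respiration, standardize caffeine and time of day, and scan about 48 hours after the last workout so acute effects don't pass for training effects.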